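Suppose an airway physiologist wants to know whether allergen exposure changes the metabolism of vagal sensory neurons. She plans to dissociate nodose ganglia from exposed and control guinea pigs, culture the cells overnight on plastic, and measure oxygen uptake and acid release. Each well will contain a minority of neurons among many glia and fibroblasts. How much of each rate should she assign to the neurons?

A well's rate sums the activity of its cells, and cells can contribute very unequally. Adult rat dorsal root ganglion cultures held overnight with cytosine arabinoside are about 90% non-neuronal, yet lose most oxygen uptake and acid release when depleted of neurons. Counts therefore cannot apportion the signal, and guinea pig nodose cultures need their own measurement.

Write the mixed-well rate as M = U + gq, where U is the neuronal contribution, g the non-neuronal count and q the rate per non-neuronal cell.

To estimate q, bring U near zero. Wash sister wells repeatedly with medium soon after plating to detach the loosely held neurons. Assay both kinds of well on one plate next day, then count cells using NeuN and DAPI. A washed well with rate W and h non-neuronal cells gives q ≈ W/h, so:

Non-neuronal share ≈ (W × g/h)/M.

She should calculate this for both readouts in exposed and control animals. If neuron proportions match and the share cannot account for the allergen effect, she should keep the cultures unpurified.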